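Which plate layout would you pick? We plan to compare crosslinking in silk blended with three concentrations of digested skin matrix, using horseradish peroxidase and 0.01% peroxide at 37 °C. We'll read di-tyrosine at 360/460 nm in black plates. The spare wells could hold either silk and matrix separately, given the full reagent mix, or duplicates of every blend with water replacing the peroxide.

Best answer: Your material has a glow of its own, and only one layout shows what the treatment does to it. Background that changes during a procedure gets read as a change in the target, and untreated controls can't expose it. Mouse inner ears stored for weeks in the clearing solvent dibenzyl ether, for instance, develop fluorescence resembling antibody staining, for reasons still unknown.

Your tissue is the matrix and your treatment is the enzyme reaction. The likelier error here runs downward, because meniscus matrix loses fluorescence for about ten minutes with peroxidase and peroxide, and more as the dose rises. Skin may or may not follow suit. If it does, both water controls and pre-peroxide readings would miss the loss, and you could wrongly decide that matrix hinders crosslinking.

Take the first layout, covering all three matrix concentrations. Read before peroxide, just after, and at least every five minutes. If matrix alone shows no dip, ordinary baseline subtraction will do. Otherwise, zero those wells at the bottom and report the fall separately. Zero silk and blends at the start, then plot each blend alongside silk plus matrix. Keep both curves visible, because the ingredients may not behave additively.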